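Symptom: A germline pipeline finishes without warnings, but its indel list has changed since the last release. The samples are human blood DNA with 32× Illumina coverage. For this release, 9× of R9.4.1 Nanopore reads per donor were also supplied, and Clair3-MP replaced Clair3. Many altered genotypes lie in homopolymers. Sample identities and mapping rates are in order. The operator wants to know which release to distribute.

Likely cause: Shallow Nanopore reads introduce weak candidates and conflicting repeat lengths that obscure good Illumina evidence. At these depths, expect up to roughly three times the error, with indels hit hardest. A model trained on this coverage mix is still vulnerable.

Fix: Distribute the Illumina-only calls. Reserve joint calling for donors below about 15× Illumina, or for those whose Nanopore coverage can be raised to about 30× when SNPs or duplicated regions matter. Even with that extra coverage, prefer Illumina alone for genome-wide indels.

Confirmation: Findings differ among laboratories, so test your own pipeline. Downsample a truth sample that was excluded from training to 32× Illumina and 9× Nanopore. Call each platform separately and then both together. Score SNPs and indels separately, across the genome and within homopolymers, tandem repeats and duplications. Using the better single platform as the baseline, calculate (1 − joint F1)/(1 − baseline F1). Restore joint calling only if this ratio is below one for the variants you deliver.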